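Can a cell disappear from a count without leaving the tissue? Hair cells in cultured mouse inner ear can. Heavy cisplatin exposure almost abolishes their identifying protein, probably by blocking protein synthesis. Wash the drug out and the count rebounds, although no new cells have formed.

Dying cells in fly larvae can also go unrecorded. After a brief genetic killing stimulus and recovery, they display a stress reporter. After a long stimulus they scarcely do, probably because dying depletes it. Each readout depends on a signal that badly affected cells fail to maintain.

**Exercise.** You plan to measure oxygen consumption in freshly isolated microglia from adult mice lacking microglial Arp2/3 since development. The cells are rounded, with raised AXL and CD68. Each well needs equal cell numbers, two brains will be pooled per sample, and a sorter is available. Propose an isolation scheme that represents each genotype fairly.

**Solution.** Isolation relies on surface proteins, which the mutation may itself change. A protein that declines with severity selects for mildly affected cells. CD11b, the standard handle for microglia, corresponds to the hair cell protein and the fly reporter. Collecting only bright cells could hide a metabolic defect in the rest. Unlike cisplatin, the deletion cannot be washed out, so the selection must change.

Evidence from a single model shows that these reactive microglia can remain CD45-low while forming two populations, one CD11b-high and one markedly CD11b-low. Why is unknown. Give no credit for assuming a CD45 rise. A full answer gates live CD45-positive singlets, excludes CD3, CD19, Ly6C and Ly6G, and locates CD11b background with a fluorescence-minus-one control. It then collects both CD45-low populations, records their proportions and assays them in separate wells.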